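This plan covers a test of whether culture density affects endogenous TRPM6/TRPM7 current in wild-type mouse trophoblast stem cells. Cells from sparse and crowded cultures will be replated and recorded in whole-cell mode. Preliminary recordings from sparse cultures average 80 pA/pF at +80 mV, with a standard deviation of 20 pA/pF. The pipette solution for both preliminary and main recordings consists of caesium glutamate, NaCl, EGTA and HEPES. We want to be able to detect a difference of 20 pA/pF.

Expected amplitudes need revising when MgATP is added to a pipette solution after a nucleotide-free pilot. Native TRPM6 protects only partly, and 5 mM leaves roughly 30% of the current. Our recipe contains no MgATP at either stage, so the preliminary mean and variance apply as they stand.

We will calculate group size in the usual way, as n = 2 × (1.96 + 0.84)² × (20/20)², for 80% power at a two-sided level of 0.05. With a small-sample adjustment, this requires 17 cells per group. That assumes independent cells, so we will draw on several cultures and increase the number if cultures differ appreciably.

Sparse and crowded samples will be interleaved each day. The endpoint will be capacitance-normalised outward current at +80 mV once it has fully developed, at around 400 seconds. Outward rectification and suppression by high internal Mg2+ in separate cells will establish its identity. We will report the group difference and its confidence interval, accounting for culture, as a comparison of currents under nucleotide-free conditions.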